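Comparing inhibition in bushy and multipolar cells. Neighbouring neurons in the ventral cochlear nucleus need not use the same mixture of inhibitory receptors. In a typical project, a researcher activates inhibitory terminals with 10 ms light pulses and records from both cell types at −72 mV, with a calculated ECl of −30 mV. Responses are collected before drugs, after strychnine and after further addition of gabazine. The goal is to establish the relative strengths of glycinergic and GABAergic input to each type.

Obtain a current-voltage relation for each component in every cell, and compare their slopes. Amplitudes at a single potential confound conductance with driving force:

I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly).

Although both receptors conduct chloride, their reversals can lie 10–15 mV apart and as much as 30 mV or so negative to calculated ECl. An ordinary holding potential may thus understate GABA severalfold in one cell type and only slightly in another.

Use a caesium internal containing QX-314. Cover −105 to +15 mV in 10 mV increments, in random order, presenting the light about 600 ms into each 800 ms step. Acquire four repeats and allow 10 seconds between trials. Run the series again in strychnine, and finally with gabazine added to establish complete block.

To remove voltage-gated current, subtract a cubic polynomial fitted to the baseline on either side of the response, leaving out about 100 ms. Average the evoked current within a set window, for example 4–20 ms from light onset. Find the true voltage by subtracting from the command both the junction potential and the product of total current and uncompensated series resistance.

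Because the relations may rectify, fit them with splines. The relation in strychnine belongs to GABA-A receptors. Its difference from control, at equal corrected voltages, belongs to glycine receptors. Zero crossings give the reversals, and slopes at −60 mV give the conductances. Express each cell's result as g_GABA/(g_GABA + g_gly), stating the pulse length and window, since longer pulses favour GABA. Distal inputs may still be underestimated.

The reversal gap is unexplained and is not found consistently, so examine your own crossings. When they agree, amplitude ratios are sufficient. Ratios at +10 to +40 mV, far from both reversals, provide a useful cross-check or fallback. Data collected only near reversal support just a current fraction at that voltage.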